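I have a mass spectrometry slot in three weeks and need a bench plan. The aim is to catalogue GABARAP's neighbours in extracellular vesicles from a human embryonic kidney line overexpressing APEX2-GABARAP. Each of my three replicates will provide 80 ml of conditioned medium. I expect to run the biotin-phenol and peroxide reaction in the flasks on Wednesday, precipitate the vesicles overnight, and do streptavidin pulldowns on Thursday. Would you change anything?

Move the reaction to Thursday, after precipitation. In HEK293 cultures with this fusion, reagents added to the conditioned medium label only the cells detectably. The vesicle preparation contains the enzyme but shows no biotinylation until you label it as a pellet.

On Wednesday, harvest the untreated 48 h medium, made with exosome-depleted serum. Remove cells and debris (300 × g, 10 min; 2,000 × g, 20 min), concentrate each replicate to 8 ml at 2,500 × g and 12 °C, and set up the polymer precipitation in three portions. Label the cells independently.

On Thursday, treat one intact pellet with biotin-phenol and peroxide, starting from live-cell doses and times. Give the second no peroxide and leave the third unlabelled. Quench, lyse in RIPA, and blot aliquots for biotin, the fusion, Alix, CD81 and calnexin.

The polymer brings down more than vesicles, so your catalogue will describe the whole precipitate. For each replicate, submit the labelled pellet's streptavidin eluate and flow-through, together with the unlabelled pellet's pulldown to identify naturally biotinylated proteins.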